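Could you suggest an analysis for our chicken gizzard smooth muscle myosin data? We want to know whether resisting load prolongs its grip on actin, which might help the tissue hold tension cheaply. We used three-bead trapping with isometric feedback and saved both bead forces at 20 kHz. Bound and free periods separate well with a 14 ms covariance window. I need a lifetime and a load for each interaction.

Plan on checking every apparent release first. During feedback, covariance can flick up to its free level while myosin holds on, chopping up the long attachments you care about.

Detect candidates, keeping even the shortest. Estimate baseline force and noise for the steered bead from nearby long free periods. Join consecutive candidates wherever the gap is under 28 ms, twice your window, and that force never returns to baseline. Only afterward should you filter and measure.

This working rule comes from cardiac myosin, so verify on your gizzard traces that load persists across each join.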